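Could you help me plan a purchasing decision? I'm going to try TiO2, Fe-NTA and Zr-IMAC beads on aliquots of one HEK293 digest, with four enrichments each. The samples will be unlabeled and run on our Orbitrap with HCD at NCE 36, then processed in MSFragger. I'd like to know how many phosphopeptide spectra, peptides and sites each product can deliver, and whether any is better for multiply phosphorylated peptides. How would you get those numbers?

At NCE 36, much of the phosphate comes off during fragmentation, so your counts will depend on how the search treats it. Using offsets alone gives about 30% more matches than the usual variable modification, and about 15% more than a hybrid of the two.

Remove variable phosphate, enable labile mode and set offsets of 0, 79.96633, 159.93266 and 239.89899 Da on S, T and Y. Use delta mass localization, a −18.01056 Da fragment remainder and neutral loss removal. Report shifts as variable modifications, run Percolator and filter to 1% FDR. Then place sites with PTMProphet in lability mode, without the phosphoric acid neutral loss.

Whether multiply phosphorylated peptides do as well this way as with hybrid is unknown, and that could affect your ranking. So search one run per bead with variable-to-offset splits of 3:0, 2:1, 1:2 and 0:3, counting matches, peptides and confident sites separately for singly and multiply phosphorylated forms. Keep 0:3 if it leads without losing sites, or else take the best alternative. Apply that one search to all twelve runs, and then rank the beads.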